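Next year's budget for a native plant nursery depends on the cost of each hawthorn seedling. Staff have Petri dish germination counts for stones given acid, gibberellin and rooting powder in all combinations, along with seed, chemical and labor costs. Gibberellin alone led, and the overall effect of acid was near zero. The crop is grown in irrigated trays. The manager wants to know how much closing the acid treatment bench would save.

These counts come from dishes that never drain. Sowing N stones at cost c each yields Np seedlings, so each seedling costs c/p. But p depends jointly on treatment and setting. Dishes retain gibberellin, whereas irrigation may remove it before it penetrates unscarified stone. That mechanism is unproven, but rankings can reverse, so no single correction factor converts dish values into tray values. Measure p as live seedlings per stone after at least two months in production trays, sowing about 70 each for untreated seed, single treatments, acid plus gibberellin, and all three. Keep the bench until you have compared c/p.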